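A challenge that has been present for a while often does less than one just applied, probably because cells adapt. Ammonium chloride, which neutralises acidic cell compartments, can sharply lower virus yield when added during rapid replication, yet leave final yield normal when present all along. Compensation is one unproven explanation. In general, an acute effect is a poor guide to a prolonged one.

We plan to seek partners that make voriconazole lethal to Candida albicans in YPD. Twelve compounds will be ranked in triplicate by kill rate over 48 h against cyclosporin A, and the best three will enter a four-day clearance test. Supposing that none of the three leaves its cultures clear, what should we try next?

This selection rewards acute action and then demands endurance. The first hours of killing resemble the freshly added ammonium chloride, and the clearance test resembles its continuous presence. Failure might therefore mean that we advanced short-lived killers, leaving a durable one among the nine rejects. The virologist needs timed additions to uncover the acute effect, whereas we need longer observation.

With fluconazole, early killing is known not to predict lasting killing. Cyclosporin cultures regrow by 72 h, while brefeldin A, level with it at 24 h, keeps counts at the detection limit. The cause is unresolved, and voriconazole can only be suspected of behaving similarly. Check as follows.

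1. Retest all twelve from about 10⁵ CFU/ml, with untreated and single-drug controls.
2. Plate washed cells on drug-free agar at 0, 24, 48 and 72 h.
3. Look for a rise from each culture's lowest count that exceeds replicate variation.
4. Rerank by net log kill at 72 h, and send the new leaders to the four-day test.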